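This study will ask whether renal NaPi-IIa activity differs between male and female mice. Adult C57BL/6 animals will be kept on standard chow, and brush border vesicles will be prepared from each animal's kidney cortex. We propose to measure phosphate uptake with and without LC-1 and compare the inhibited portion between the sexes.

**Choice of inhibitor.** LC-1 blocks NaPi-IIb and NaPi-IIc along with NaPi-IIa. That matters in human kidney vesicles, where it inhibits about 20–40 percentage points more sodium-dependent uptake than the selective agent BAY-767, and where both should be run. Our vesicles will come from normally fed C57BL/6 mice. NaPi-IIb/c contributes almost nothing in these preparations, and the two compounds give nearly the same answer. LC-1 alone is therefore adequate.

**Assay.** Vesicles from each mouse will receive either 100 µM LC-1 or vehicle, with DMSO matched at 1%. Incubations will last 10 seconds at 25°C and pH 7.4. Sodium-dependent transport is defined as the difference between uptake in 125 mM NaCl and uptake in 125 mM KCl, normalized to protein.

**Outcome.** The primary outcome is sodium-dependent transport with vehicle minus that with LC-1. We will also give it as a percentage of the vehicle value. Technical replicates will be averaged so that each animal contributes one observation.

**Comparison.** We will take LC-1-sensitive uptake as our estimate of NaPi-IIa activity, as proposed, and report the difference between the sexes with its confidence interval.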